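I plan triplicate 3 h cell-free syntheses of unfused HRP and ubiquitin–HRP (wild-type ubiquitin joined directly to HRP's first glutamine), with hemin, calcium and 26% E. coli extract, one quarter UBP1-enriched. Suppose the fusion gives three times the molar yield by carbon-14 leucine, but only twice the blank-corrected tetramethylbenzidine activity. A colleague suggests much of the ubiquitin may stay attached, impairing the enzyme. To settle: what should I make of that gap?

UBP1 cuts after ubiquitin's final glycine and tolerates almost any following residue except proline. A wild-type ubiquitin–glutamine junction, exposed to enriched extract for three hours, should be cleaved efficiently, so substantial retention is unlikely.

Carbon-14 counts all synthesised chains, whereas tetramethylbenzidine reports only folded, haem-loaded enzyme. HRP needs four disulfides, two calcium ions and haem, and making more chains commonly outpaces that maturation.

The gap means that average activity per chain is about two thirds of the unfused value, most plausibly because a smaller fraction matures. The fusion still delivers twice the active HRP, so use it, and look to folding conditions for further gains.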